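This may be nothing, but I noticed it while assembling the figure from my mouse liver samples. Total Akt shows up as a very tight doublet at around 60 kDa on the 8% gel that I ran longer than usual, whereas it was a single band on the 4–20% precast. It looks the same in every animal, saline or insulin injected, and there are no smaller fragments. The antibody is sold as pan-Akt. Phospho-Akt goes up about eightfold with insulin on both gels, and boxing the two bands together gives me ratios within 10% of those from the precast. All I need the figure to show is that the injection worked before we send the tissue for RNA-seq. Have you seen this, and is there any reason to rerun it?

There's no reason to rerun it. An eightfold rise in phospho-Akt on two gels, with ratios agreeing within 10%, shows that the injection worked, so send the tissue.

A tight doublet is a familiar result with pan-Akt antibodies. Most likely you've separated Akt1 and Akt2, which are both expressed in liver and run very close together. A long run on an 8% gel spreads out that region, whereas a gradient gel compresses it into one band. Differently phosphorylated forms can also separate, but the identical pattern with saline and insulin argues against an activation shift, and nothing you describe suggests degradation. You don't need to identify the bands for this purpose.

For the figure, I'd do the following:

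1. Show the precast blot, since it makes the point most simply, with phospho-Akt and total Akt from the same run.
2. Plot the ratio for each animal, and check that every insulin-injected mouse responded. An occasional injection misses, and that is worth knowing before you pay for its library.
3. Keep the uncropped images of both gels. If you show the 8% gel, add "Total Akt resolved as a doublet, and both bands were quantified together" to the legend.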